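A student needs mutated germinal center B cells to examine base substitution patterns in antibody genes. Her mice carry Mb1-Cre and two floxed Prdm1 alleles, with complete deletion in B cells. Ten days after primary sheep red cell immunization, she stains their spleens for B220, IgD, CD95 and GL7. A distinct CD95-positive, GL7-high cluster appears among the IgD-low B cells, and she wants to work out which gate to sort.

Start from how the cells acquire their markers. Mutations accumulate in germinal center cells, which display GL7. Those that raise Blimp-1 and head toward plasma cell fate apparently lose GL7 while retaining their mutations. When such cells are the target, one must therefore also collect Blimp-1-bright, GL7-low cells, while rejecting the mostly germline dim, GL7-negative ones.

Here, Prdm1, which encodes Blimp-1, is deleted in B cells. Blimp-1 cannot rise, so that population cannot form. It follows that she should sort the ordinary B220-positive, IgD-low, CD95-positive, GL7-high gate and sequence as usual.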